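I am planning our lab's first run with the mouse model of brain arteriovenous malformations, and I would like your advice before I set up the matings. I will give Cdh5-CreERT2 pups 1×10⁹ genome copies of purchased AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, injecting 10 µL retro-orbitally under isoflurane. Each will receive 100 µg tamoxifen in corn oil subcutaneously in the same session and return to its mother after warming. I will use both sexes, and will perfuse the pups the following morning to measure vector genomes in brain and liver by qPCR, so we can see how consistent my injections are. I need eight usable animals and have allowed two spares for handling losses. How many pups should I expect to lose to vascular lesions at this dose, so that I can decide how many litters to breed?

We should start with the timing, because these pups will carry the vector for only about a day. Before a lesion can kill one, the vector has to enter endothelial cells, uncoat and become double-stranded, tamoxifen-activated Cre has to invert the cassette, and KRAS has to accumulate and remodel the vessels. Expression might begin overnight, but malformations that bleed should take many days to weeks.

Could we be caught out because neonatal vessels are growing so quickly? That may make them more responsive, but it doesn't remove the steps before expression. Leaky Cre activity gives no real head start either, since the KRAS cassette only arrives with the injection. Recombination in endothelium outside the brain could matter in a longer experiment, but it faces the same delay. Even an unexpectedly potent batch would be very unlikely to compress all this into one night.

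What about acute harm from the procedure? The vector dose is modest, and 10 µL and 100 µg tamoxifen are reasonable amounts at this age. We could lose a pup to anaesthesia, chilling, injection injury or maternal rejection, but those are the handling losses our two spares already cover.

That leaves the number of suitable pups per litter. Both sexes count, but if we cross a hemizygous Cre parent with a wild type, only about half will be carriers. Assuming seven pups per litter, three litters give 3 × 7 × 0.5 = 10.5 carriers on average, which leaves little margin, while four give 4 × 7 × 0.5 = 14.

We should expect to lose no pups to vascular lesions, and I am very confident of that for a next-morning endpoint. Let's keep the plan at ten injected animals, breeding about four litters with that cross, or two if every pup inherits Cre.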